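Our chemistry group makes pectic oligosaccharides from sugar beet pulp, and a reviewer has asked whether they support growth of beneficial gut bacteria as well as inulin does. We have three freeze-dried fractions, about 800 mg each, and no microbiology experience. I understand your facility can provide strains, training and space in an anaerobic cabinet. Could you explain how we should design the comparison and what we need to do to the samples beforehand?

I'd compare individual strains in anaerobic microplate cultures, with each fraction as the only added carbohydrate. At 5 g/L in 200 µL wells, each well takes 1 mg, so you have plenty.

1. Measure free sugars, moisture and ash first. Monosaccharides can give false positives, while salts and residual solvents can inhibit growth. If necessary, clean up by size exclusion, since dialysis can lose short oligosaccharides.
2. Dissolve 150 mg of each fraction at 20 g/L, adjust to pH 6.5 and filter at 0.2 µm. Avoid autoclaving, which degrades pectic sugars, and treat the inulin identically.
3. Choose four to six strains, including Bifidobacterium adolescentis, B. longum and a known inulin user, such as a suitable Lacticaseibacillus paracasei. Add Bacteroides thetaiotaomicron as a pectin degrader, since many bifidobacteria use arabinose-rich fragments but not galacturonides.
4. Use suitable sugar-free media, reduced overnight in the cabinet. Compare your fractions with inulin, glucose and no carbohydrate, including uninoculated blanks for colour.
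5. Inoculate washed cells to OD600 0.05 and follow growth at 37 °C for 48 hours, with triplicate wells on three separate days.
6. Report blank-corrected growth relative to inulin, final pH and organic acids.

Practise on glucose and inulin during training to spare your fractions. If the reviewer wants evidence of selectivity, add small faecal fermentations from at least three donors, because pure cultures cannot show competition.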